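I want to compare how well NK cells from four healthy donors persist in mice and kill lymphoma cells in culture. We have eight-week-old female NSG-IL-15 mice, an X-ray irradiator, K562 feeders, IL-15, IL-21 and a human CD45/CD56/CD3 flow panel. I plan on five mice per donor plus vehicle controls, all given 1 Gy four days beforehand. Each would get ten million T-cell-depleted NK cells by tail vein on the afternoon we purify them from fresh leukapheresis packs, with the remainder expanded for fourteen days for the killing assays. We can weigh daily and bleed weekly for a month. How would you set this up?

The mouse arm suits your question, since these animals supply the human IL-15 that fresh NK cells need to survive without cytokine injections. Although the strain is radiosensitive, 1 Gy is mild conditioning, and a four-day gap is unlikely to cost you engraftment in a host with no lymphocytes to recover. Daily weights against irradiated vehicle controls should reveal any trouble.

Cell supply could be a concern with same-day injection, because each donor must provide fifty million cells before anything goes into culture. A full leukapheresis pack usually yields a few hundred million NK cells, though, so I would expect enough for both arms. Residual T cells could also expand and cause graft-versus-host disease or inflate the human CD45 count. Depletion and the short follow-up make that fairly unlikely, and your panel already separates them from NK cells.

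The remaining risk is in interpretation. Fourteen days with feeders and cytokines can change the ranking of donors, so the best killer after expansion may not be the one whose fresh cells persist longest. That does not undermine either comparison, although with four donors any relationship between the two will be descriptive. The five mice tell you how reproducibly each preparation behaves.

I would run it as you have planned. Irradiate four days before each pack is due, inject on the afternoon of purification, and follow CD45-positive, CD56-positive, CD3-negative cells in the weekly bleeds. Expand the remainder identically for all donors, compare killing on day fourteen over the same effector-to-target ratios, and report each donor's results as persistence of fresh cells and cytotoxicity of expanded cells.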